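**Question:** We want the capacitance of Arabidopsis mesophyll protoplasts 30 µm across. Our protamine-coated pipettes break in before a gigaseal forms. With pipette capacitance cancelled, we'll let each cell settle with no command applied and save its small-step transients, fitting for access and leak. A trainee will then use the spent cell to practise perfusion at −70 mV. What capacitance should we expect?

**Best answer:** Stray pipette capacitance is the standard objection, and you're cancelling it. The other thing I notice is a sustained load on a delicate sample, which can bias a result if samples deteriorate or drop out before being measured.

Protoplasts entered this way often develop increasing inward current at negative holds and die, for reasons not established. That's why K⁺ recordings from them use 0 mV between pulses and for the ten minutes or so of settling, open channels notwithstanding.

Your trainee may well lose cells, but your transients are saved before the negative hold begins, so no loss can change a value or remove it from the set. Run it as written. A 30 µm sphere has about 2,800 µm² of surface, so at 0.8–1 µF/cm², expect roughly 23–28 pF.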